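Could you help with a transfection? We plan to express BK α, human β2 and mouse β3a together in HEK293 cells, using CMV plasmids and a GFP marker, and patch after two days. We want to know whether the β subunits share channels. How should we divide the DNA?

You have two components seeking places on one partner. Wherever a supply is finite, one use can starve another. Thus a tagged splicing factor can barely appear at DNA damage, probably because splicing keeps most of it occupied.

Here the supply is sites on α. If one β takes most, mixed channels will be rare, and you might decide that they cannot form.

In oocytes, equimolar cRNAs give essentially β2-like currents, although mouse β3a works well alone and inactivates faster. Nobody knows why, so in HEK cells this is only a suspicion. Test it by fixing α and β2, then adding β3a at 1, 4, 8, 12 and 24 times β2, balanced with empty vector. Compare tails with single-β controls. Before judging assembly models, fit one factor, shared across all mixes, that converts plasmid ratios into effective ratios.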